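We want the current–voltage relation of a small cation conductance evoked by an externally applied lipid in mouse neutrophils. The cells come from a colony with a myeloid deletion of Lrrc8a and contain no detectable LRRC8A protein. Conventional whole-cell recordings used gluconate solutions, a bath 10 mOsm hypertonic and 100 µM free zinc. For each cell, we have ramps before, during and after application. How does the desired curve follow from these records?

Begin with the contributions to a ramp at voltage V and time t:

I(V,t) = I_cation(V,t) + I_background(V) + I_proton(V,t) + I_anion(V,t).

Zinc suppresses the proton term. Subtracting a baseline ramp from a response ramp cancels any steady background, leaving

ΔI = ΔI_cation + ΔI_anion.

Simple subtraction is therefore valid when the anion term does not change. At strongly positive voltages, that term is roughly proportional to

N × p(t) × ([Cl⁻] + 0.16[gluconate]),

where N counts the LRRC8A-dependent channels, p is their open probability and the concentrations are external.

In wild-type neutrophils, dialysis makes p climb for minutes, even when the bath is slightly hypertonic. Chloride replacement cannot bring the last factor to zero, because 150 mM gluconate acts roughly like 24 mM chloride. The growing anion current then survives subtraction, and one needs either a blocker such as 100 µM NPPB or perforated-patch recording.

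These neutrophils lack LRRC8A, the channel's essential subunit. Hence N is effectively zero, dialysis has no such channels to open, and

ΔI = ΔI_cation.

No anion channel blocker is needed, and the ordinary calculation applies.

1. Correct the command voltages for the liquid junction potential.
2. Compare the ramps taken before application and after washout. Their agreement supports the assumption of a steady background, so discard cells with drifting seals.
3. Average the baseline ramps to obtain I_before(V) and the plateau ramps to obtain I_during(V).
4. Calculate J(V) = [I_during(V) − I_before(V)]/C, where C is the cell's capacitance.
5. Average J within each mouse, then across mice, and plot it against voltage with its uncertainty.

The resulting curve gives the evoked cation current density, and its zero crossing estimates the reversal potential.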